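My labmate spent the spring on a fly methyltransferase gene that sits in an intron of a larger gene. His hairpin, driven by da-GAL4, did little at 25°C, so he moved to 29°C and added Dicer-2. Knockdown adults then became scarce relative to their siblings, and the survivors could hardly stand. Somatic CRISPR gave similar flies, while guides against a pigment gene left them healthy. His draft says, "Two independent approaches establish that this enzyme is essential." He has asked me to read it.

The draft should say that the reagents impaired survival and movement, and that a requirement remains unconfirmed. Such generic sickness can arise separately from each reagent. The hairpin worked only under the harshest condition, cutting might disturb the surrounding gene, and the pigment guides cannot vouch for different guides.

The missing experiment is a germline null. He should sequence two independent frameshifting deletions of essential coding sequence, check that the host gene is undisturbed, and score trans-heterozygotes at 29°C. Vials should be inverted before eclosion and counts compared with Mendelian expectations. A matching defect, ideally rescued, would support his claim.

If the nulls are healthy, he should repeat the knockdown in both backgrounds. Let a and b be knockdown and sibling counts in the null background, and c and d those in wild type. The odds ratio is OR = (a/b)/(c/d), with 95% interval exp[ln OR ± 1.96√(1/a + 1/b + 1/c + 1/d)]. Compensation predicts protection, with a ratio clearly above one. Knockdown flies that remain scarce in the null background indicate an artifact. The guides need their own test.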